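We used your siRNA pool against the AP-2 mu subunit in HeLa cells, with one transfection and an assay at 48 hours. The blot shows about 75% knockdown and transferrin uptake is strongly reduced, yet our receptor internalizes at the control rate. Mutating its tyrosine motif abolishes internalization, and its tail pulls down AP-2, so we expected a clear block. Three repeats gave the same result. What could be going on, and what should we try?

Most likely, enough AP-2 remains to carry your receptor. At 75% knockdown, cells still make some coated pits, and a scarce or tightly binding cargo can enter normally while the abundant transferrin receptor is strongly affected. Reduced transferrin uptake therefore does not show that the knockdown is deep enough. Your motif and pull-down results fit this well.

Deepen the knockdown first. Transfect twice, 48 hours apart, at about 20 nM, and assay 48 hours after the second round. Aim for over 90% depletion, and stain for alpha-adaptin to confirm that the puncta are gone in the cells you score. The depth needed is uncertain and varies between systems, so check it by plotting uptake of both cargoes against residual AP-2 after one and two rounds. Measure uptake at 2, 5 and 10 minutes, normalized to surface receptor, since a late endpoint can hide a slower rate. If you prebind ligand or antibody on ice, also try adding it directly at 37°C, as prebinding can change apparent AP-2 dependence.

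The second possibility is another adaptor. Check the motif: the mu subunit binds YxxΦ, where Φ is a bulky hydrophobic residue, whereas NPxY uses Dab2, ARH or Numb, which can support uptake with little AP-2. If yours is NPxY, deplete Dab2 and ARH together.

Run a clathrin heavy chain knockdown alongside, and measure its depth too. A block with deeper AP-2 depletion confirms the first explanation, while a block only with clathrin depletion points to another adaptor, provided AP-2 is nearly gone. If AP-2 will not fall further, try adding an alpha-adaptin siRNA. Confirm any block with an siRNA-resistant mu rescue.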